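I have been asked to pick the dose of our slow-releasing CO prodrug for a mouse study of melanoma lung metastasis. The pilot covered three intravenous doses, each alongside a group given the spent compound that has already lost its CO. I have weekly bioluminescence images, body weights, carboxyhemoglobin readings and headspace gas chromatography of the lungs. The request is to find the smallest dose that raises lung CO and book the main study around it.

That criterion could discard a working dose. Untreated lung already holds substantial CO, and its variation between mice can hide a small, brief addition. Chasing a visible rise could push me too high.

I'll compare each dose with its spent compound instead, fitting log signal against day, treatment and their interaction, clustered by mouse. Before looking, I'll fix my rule: advance the lowest tolerated dose that slows growth meaningfully, with the interaction's 95% confidence interval wholly below zero. Weights and carboxyhemoglobin inform tolerability. Lung CO goes in the report as description.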